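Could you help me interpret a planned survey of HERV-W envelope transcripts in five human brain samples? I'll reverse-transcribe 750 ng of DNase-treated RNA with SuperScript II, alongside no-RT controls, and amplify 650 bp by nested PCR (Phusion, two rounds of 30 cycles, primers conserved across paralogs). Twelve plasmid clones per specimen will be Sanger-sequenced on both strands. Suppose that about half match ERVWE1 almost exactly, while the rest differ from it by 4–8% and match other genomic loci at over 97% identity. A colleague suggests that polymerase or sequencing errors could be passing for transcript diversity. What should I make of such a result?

The telling detail is the size of the divergence: 4–8% of 650 bp is 26–52 differences per clone. Sixty cycles sounds like plenty of opportunity for error, but Phusion makes roughly one mistake per million bases per doubling, giving about 0.04 per clone even if every cycle doubled the product. Reverse transcription, at roughly one error in 10,000–30,000 bases, adds a similar amount, and reading both strands removes nearly all Sanger miscalls. Most clones should therefore carry no artificial substitutions, and a few will carry one or two.

Your colleague's explanation falls short by a few hundredfold. Random errors also would not make a sequence resemble another existing locus, and the near-perfect ERVWE1 clones, which went through the same steps, show how little noise the procedure adds.

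With clean no-RT controls, you can conclude that these brain samples contain envelope transcripts from ERVWE1 and from other HERV-W loci. Assign each clone to its best genomic match, and report the proportions as approximate clone frequencies.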